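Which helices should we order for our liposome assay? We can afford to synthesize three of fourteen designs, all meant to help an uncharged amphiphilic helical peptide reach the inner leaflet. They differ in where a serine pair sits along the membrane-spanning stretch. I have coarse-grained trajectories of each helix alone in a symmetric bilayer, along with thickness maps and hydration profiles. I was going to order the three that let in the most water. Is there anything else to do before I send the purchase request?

Count lipid tails in the membrane core before you order. Hydration tends to peak when polar residues sit partway in, but the crossing barrier generally keeps falling as they approach the midplane. Central residues deplete tails without bringing water along, and that depletion itself appears to ease passage. Choosing by water or thickness could leave your best helix unmade.

1. Make sure you have at least a microsecond for every design and for a fully hydrophobic reference, such as polyleucine, with replicas in identical bilayers. Drop anything that stops spanning the membrane.
2. Get T, the average number of tail beads within 2.0 nm of the helix laterally and 0.5 nm above or below the membrane center. This number should drive your purchase.
3. Get W, the average number of water beads within 2.5 nm laterally and 2.0 nm above or below the center. Look at the leaflets separately for off-center serines.
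4. Plot T(reference) − T(design) and W(design) − W(reference) against serine depth. Include replica errors, since the counts may differ by just a few percent.
5. Take the designs that lose the most tails, letting water decide between similar ones. If noise hides the differences, go deeper. Dryness is never grounds for dropping a central design.
6. Run free-energy calculations on those picks and on the wettest design. With your single peptide, a cheaper check is its transmembrane free energy relative to its adsorbed state, which tracks the barrier linearly.

Do that last step before spending the money, because this ranking is not a validated score and other labs have had mixed results. Its support comes from a narrow set of modified Martini 2 simulations, so recheck the cutoffs for your membrane and model. Both counts also miss direct helix–peptide attraction, which will matter if your designs vary in aromatic content or polar patch compactness.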